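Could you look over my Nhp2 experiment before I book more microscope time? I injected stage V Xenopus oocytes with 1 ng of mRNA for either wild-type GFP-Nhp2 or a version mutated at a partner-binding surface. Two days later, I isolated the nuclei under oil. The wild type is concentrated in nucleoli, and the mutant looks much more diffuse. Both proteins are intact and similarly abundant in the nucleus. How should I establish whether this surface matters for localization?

Stay with your oocytes. They mislead when a true resident cannot join their preassembled nucleoli, as happens with tagged dyskerin, probably because occupied sites rarely become free. In that case even the wild type fails to accumulate. Your wild type accumulates, so you have a signal whose loss you can interpret.

In the unwashed nuclei, calculate the ratio of nucleolar to nucleoplasmic fluorescence after removing background from each. Average within each oocyte and repeat with other females. A consistently lower mutant ratio supports a role for that surface in nucleolar enrichment.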